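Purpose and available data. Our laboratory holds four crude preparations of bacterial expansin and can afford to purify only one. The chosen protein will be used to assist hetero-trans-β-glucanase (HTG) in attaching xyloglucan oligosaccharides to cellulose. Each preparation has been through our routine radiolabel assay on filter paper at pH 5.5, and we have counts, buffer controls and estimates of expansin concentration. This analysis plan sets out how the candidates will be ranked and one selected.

Rationale. No candidate will be ranked or rejected until it has been tested across a pH range. The existing counts come from HTG's optimum, where a useful expansin can look inert. With the expansin EXLX1, enhancement is typically negligible at 5.5, greatest near 4.5 and modest at 6–6.8. Ranking at 5.5 could therefore amount to ranking noise.

Design. Each candidate and its matched buffer will be assayed at pH 4.5, 5.5, 6.0 and 6.8, at least in triplicate, on untreated and 6 M NaOH-pretreated paper. Actual pH will be verified in enlarged mock reactions containing each stock's buffer. A preliminary 24-hour time course will fix an HTG dose and duration giving linear incorporation everywhere.

Measurement. Paper portions of 20 mg will receive 0.4 µg expansin in 20 µL, or buffer alone. Reactions at 22°C will start with 10 µL containing HTG, 1 kBq labelled oligosaccharide, 0.45 M sodium succinate and 0.1% bovine serum albumin, and end with formic acid. Staff using face protection and alkali-resistant vessels will wash the papers in 6 M NaOH for 12 hours at 20°C and one hour at 100°C. Counting will follow an overnight running-water rinse and drying.

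Calculation. Each rate, v, equals sample counts minus inactivated-enzyme counts, divided by incubation time. We will report v(with)/v(without) and v(with) − v(without) for every pH and paper. Ranking will use each candidate's largest reproducible difference, because weak baselines inflate ratios.

Qualification. At its responsive pH, the leader must show increasing stimulation over 0, 0.4 and 0.8 µg, form no product without HTG, and remain effective in excess albumin (16.7 mg/mL). Its effect should be absent with soluble xyloglucan or mixed-linkage glucan in place of cellulose.

Scope. The expected profile rests on little evidence, all from one unpurified protein pair in vitro. Our candidates may peak elsewhere, and the scan will be repeated after purification.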